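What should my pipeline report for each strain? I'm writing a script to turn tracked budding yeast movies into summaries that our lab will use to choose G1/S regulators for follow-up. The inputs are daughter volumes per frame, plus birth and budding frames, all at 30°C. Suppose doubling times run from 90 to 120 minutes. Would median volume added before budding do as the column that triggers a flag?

Your spread of doubling times would leak into that column. Across media spanning that range, wild-type daughters with equal birth volumes average almost identical G1 times. Slower cells thus add less, mimicking a lost G1/S inhibitor.

Convert frames to G1 minutes, bin by birth volume, and report the mean across bins of mutant median minus wild-type median. Put the equivalent difference in gain beside it. Never let small size or low gain alone trigger a flag. Have the script print "candidate inhibitor loss" when duration and gain are both reduced.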